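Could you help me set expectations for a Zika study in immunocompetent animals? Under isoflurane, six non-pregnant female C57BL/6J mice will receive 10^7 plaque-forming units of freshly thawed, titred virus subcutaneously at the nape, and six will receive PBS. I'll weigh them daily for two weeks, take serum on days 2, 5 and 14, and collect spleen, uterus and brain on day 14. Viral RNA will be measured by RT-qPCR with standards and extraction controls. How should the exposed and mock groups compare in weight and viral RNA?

Let's begin with the host. Zika counters human interferon signalling by degrading STAT2, but does this poorly in mice, so adult C57BL/6J animals normally contain it quickly.

Now suppose we report resistance and are wrong, despite perfect standards and extraction controls. Working backwards, those controls never see whether live virus entered the mouse. Could delivery have failed? The stock is titred and freshly thawed, and a nape injection under anaesthesia is straightforward, with leakage usually visible. Even losing 90% leaves a million plaque-forming units. We would need near-total failure across six animals, which is very unlikely, and intact interferon signalling already explains healthy mice. Antibody testing on the day 14 serum would confirm exposure if we wanted reassurance.

The opposite mistake is also invisible to those controls, because PCR can't distinguish newly made genomes from injected ones. This inoculum contains many more RNA copies than infectious units, so leftovers could account for a weak early serum signal or a trace in spleen. That limits what we say about replication, but doesn't change the expected group comparison. We should call such a result detectable viral RNA, without claiming productive or persistent infection.

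So we expect the weight curves to overlap, with both groups steady or gaining slightly and no clinical disease. Any small dip after anaesthesia or bleeding should be brief and appear in both. Exposed mice will probably have low serum RNA on day 2, perhaps not in every animal, falling to near or below detection by day 5 and undetectable by day 14. Brain and uterus should be negative or at the detection limit on day 14, with spleen the likeliest place for a residual signal. Mock animals should be negative throughout. That pattern means rapid control in immunocompetent mice, although the day 14 tissues can't exclude brief earlier infection.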